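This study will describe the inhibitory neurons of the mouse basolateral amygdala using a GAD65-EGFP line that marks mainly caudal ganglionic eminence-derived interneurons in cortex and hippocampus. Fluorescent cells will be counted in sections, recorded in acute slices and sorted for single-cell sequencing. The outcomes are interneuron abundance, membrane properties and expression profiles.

Fluorescence will only nominate candidates. In this region, around one labeled cell in three appears to be a principal neuron, so pooling would inflate interneuron counts and distort their average properties.

**Validation.** Because that expectation depends on one antibody and little tissue, we will first stain sections from several animals for CaMKII and interneuron markers, confirming with Slc17a7 and Gad1 in situ hybridization. We define p as the fraction of examined green cells carrying the excitatory marker.

**Sample size.** For N interneurons, we will collect at least N/(1 − p) cells, provisionally 1.5N.

**Classification.** Counted cells will be assigned by staining. Recorded cells will be filled and called principal if densely spiny, pyramidal-like and CaMKII-positive, or inhibitory if sparsely spiny with VGAT-positive boutons. Sequenced cells will be assigned by Slc17a7 versus Gad1, Gad2 and Slc32a1.

**Analysis.** Primary outcomes will use confirmed interneurons. Principal and unresolved cells will be tabulated separately, and a sensitivity analysis will add the unresolved group. Excitatory fractions will be compared with histology, and values near zero will trigger an audit of sampling and classification.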